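Hold one setting constant across things with different needs, and you handicap some of them. Take zebrafish sperm, stripped of their membranes and restarted with the fuel ATP. A level that permits beating without calcium can stop them when calcium is present. Nobody knows why, but less ATP allows movement.

Or take simulations that scale down every charge by the same factor. Magnesium binds about right, while calcium binds too feebly, probably because it should retain more charge. You get a preference manufactured by your own setting.

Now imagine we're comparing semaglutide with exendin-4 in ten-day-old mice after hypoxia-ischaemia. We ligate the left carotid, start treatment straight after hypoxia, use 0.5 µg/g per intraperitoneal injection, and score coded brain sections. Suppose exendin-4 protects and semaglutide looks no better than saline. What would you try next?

Notice that both drugs got the same number. Whichever it suits less will look worse than it is, just as calcium does under magnesium's factor. And the sperm warn you that the right adjustment can be downwards.

That much is logic. This you have to know: in injured pups, that semaglutide dose can bring on rapid, day-long hypoglycaemia and deaths, which the exendin-4 dose doesn't. Its protection is probably being masked.

So before blaming noise or brain penetration, measure glucose in injured pups at baseline, half an hour, two hours and a day. If it drops, retest a single 0.25 µg/g dose with oral glucose, starting at 2 mg/g. Supplement a vehicle group too, and measure again to confirm correction.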